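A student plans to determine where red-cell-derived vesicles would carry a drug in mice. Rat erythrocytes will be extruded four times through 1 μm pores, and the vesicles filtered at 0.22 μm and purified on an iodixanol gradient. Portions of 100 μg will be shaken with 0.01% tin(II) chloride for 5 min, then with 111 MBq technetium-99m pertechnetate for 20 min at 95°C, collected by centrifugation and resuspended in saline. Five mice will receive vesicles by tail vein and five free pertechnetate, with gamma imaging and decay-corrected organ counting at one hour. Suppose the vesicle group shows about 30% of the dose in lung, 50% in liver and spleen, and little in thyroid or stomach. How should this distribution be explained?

The lung figure is the most informative part. Vesicles that passed a 0.22 μm filter are far smaller than pulmonary capillaries, which are several micrometres across. Liver and spleen uptake is expected, but 30% in lung at one hour suggests that much larger particles were injected, and labelling comes after the only size selection.

Could labelling change the vesicles that much? Brief exposure to dilute tin is routine for red cells, but 20 minutes at 95°C is drastic. Spectrin denatures near 50°C, and red cells are deliberately damaged at that temperature to send them to the spleen. At 95°C, membrane proteins and retained haemoglobin will denature and coagulate, and pelleting will compact the clumps. Much of the preparation is likely to be affected.

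Tin can also hydrolyse and form technetium-bearing colloid, which may pellet with the vesicles and goes to liver and spleen. Its share is uncertain. Low thyroid and stomach counts show only that there is little free pertechnetate, so that control cannot distinguish vesicles from colloid or aggregates. Rat membranes may be cleared faster in mice too, but this would mainly add liver and spleen uptake and is a weaker explanation for the lung signal.

I would read this distribution as heat-induced aggregates lodging in lung capillaries, with smaller damaged particles and possibly colloid taken up by liver and spleen macrophages. It does not show lung targeting or where intact vesicles would deliver a drug. The student should label at room temperature to 37°C, purify by size exclusion, compare particle size before and after labelling with a method that detects micrometre aggregates, and run a vesicle-free labelling blank for colloid. With gently labelled vesicles, preferably from mice, I would expect much less lung signal, with liver and spleen still prominent.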